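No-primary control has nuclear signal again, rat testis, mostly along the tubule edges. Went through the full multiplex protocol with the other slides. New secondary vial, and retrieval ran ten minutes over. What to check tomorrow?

I'd suspect the new secondary first, with the longer retrieval adding to it. But spermatogonia and early spermatocytes line the tubule edges, so if my panel includes PCNA or Ki-67, stray primary would also fit.

1. I'll start with the earlier bad control. If it predates the new vial and the overrun, neither is the whole explanation.

2. I'll compare the vials for concentration and cross-adsorption. Anti-mouse needs to be rat-adsorbed, although rat IgG should show mainly around and between tubules, so I'll confirm the signal really overlaps DAPI.

3. On spare sections, I'll run the new secondary and the old one (or another trusted vial) at both normal and extended retrieval. If signal follows the vial, I'll spin and titrate it, or replace it. If it follows retrieval, I'll return to the usual time.

4. I'll keep these in separate jars. If all are clean, primary transfer in shared washes or stripping baths becomes likeliest, and controls get their own jar. If my control received primaries in earlier rounds, I'll test the stripping too.

5. I'll image one section without antibodies, before and after DAPI, to catch autofluorescence or bleed-through. Either would be a reason to move that marker to far red. If the protocol includes an earlier EdU click in that channel, I'll also check whether the same nuclei are lit and move the marker if so, since EdU clicked with AZDye 488 can survive borohydride bleaching.

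Until there's a clean control, I'll hold off scoring nuclei in that channel.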